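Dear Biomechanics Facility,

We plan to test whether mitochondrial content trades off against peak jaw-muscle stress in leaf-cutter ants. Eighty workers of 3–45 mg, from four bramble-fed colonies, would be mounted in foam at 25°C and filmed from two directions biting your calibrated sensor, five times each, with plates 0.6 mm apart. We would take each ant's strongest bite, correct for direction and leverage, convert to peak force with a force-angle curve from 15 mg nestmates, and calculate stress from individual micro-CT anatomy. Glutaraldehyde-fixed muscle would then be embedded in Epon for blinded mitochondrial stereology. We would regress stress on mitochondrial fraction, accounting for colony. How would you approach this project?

Because stress here is calculated through several corrections, I would look for errors that could also track mitochondrial fraction. Two camera views and individual micro-CT anatomy deal reasonably with bite direction, leverage and muscle architecture. Taking the strongest of five bites reduces the risk of submaximal effort, although it cannot remove it. Fixation shrinkage could shift absolute values, but is unlikely to create a trend if it is similar across specimens.

The fixed plate gap is more troublesome. A fifteenfold mass range implies roughly a 2.5-fold range in length, so your smallest workers must open their mandibles considerably wider to bite the same 0.6 mm. Your force-angle correction handles this only if the 15 mg curve applies to all sizes. Leaf-cutter workers are not simply scaled copies, and differences in relative fibre length or apodeme movement could shift both the optimal angle and the width of the curve. Micro-CT at one posture would not establish either, and sensor calibration would not expose the error.

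Any mismatch would therefore bias stress systematically with size. Mitochondrial fraction may also vary with size, since different workers perform different tasks. Together these could create or conceal a trade-off, and accounting for colony would not help because the size gradient lies within each colony. Even with a perfect correction, size-related differences in sarcomere length could alter stress independently of mitochondria. The expected signal is also modest: as a rough estimate, giving five more percentage points of fibre volume to mitochondria would cost only six or seven percent of stress.

I would proceed with two changes. First, measure force-angle curves in small and large workers as well, using several plate gaps, and apply size-appropriate corrections. Second, include body mass in the regression, so that the trade-off is judged among similarly sized ants. I am unsure how much the curves will differ, but fairly confident that size is your main risk of a misleading slope.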